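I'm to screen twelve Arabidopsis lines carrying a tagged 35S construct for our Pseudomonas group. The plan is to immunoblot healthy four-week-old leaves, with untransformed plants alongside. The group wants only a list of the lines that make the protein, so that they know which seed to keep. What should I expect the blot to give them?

A cross-reacting band could fool me, but the untransformed lane will expose it. I do notice that I'm measuring healthy plants for people who study sick ones. A reading can mislead when it is made to stand for a condition in which it wasn't taken. In Pseudomonas-infiltrated leaves, 35S output may drop, persist or climb, and since labs disagree, anyone claiming overexpression there has to check it there.

My list makes no such claim, though. It says only which lines express, and healthy leaves answer that directly. I expect a band of the predicted size, varying in strength between lines and perhaps missing from some. I'll run the blot as planned, confirm even loading, and pass on the positives.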